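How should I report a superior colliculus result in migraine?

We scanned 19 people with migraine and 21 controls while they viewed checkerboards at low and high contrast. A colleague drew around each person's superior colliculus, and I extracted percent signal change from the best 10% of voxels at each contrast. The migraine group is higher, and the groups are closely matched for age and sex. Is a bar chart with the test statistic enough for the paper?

You need a second outline first. In a structure this small, your average rests on a handful of voxels. A slightly generous border might let in a vessel or adjacent active tissue, and the effect need not be equal in both groups. Matching does not protect you from that.

Register an atlas mask to everyone, and make sure the drawings were made blind to diagnosis. In both masks, extract your present per-contrast top 10% and also a fixed top 10% ranked by an F-test of all conditions against baseline. Use the fixed set when comparing contrast levels. Add a whole-mask mean, then tabulate group means, differences and confidence intervals using the same people and model.

Concentrate on rows that differ only in outline. Calculate drawn minus atlas amplitude for each person and test that between groups, since a lost significance star does not demonstrate an interaction.

If direction and approximate size persist, report the increase confidently. If they do not, say it depends on the method. This concern rests on limited auditory evidence, and neither mask is known to be more accurate.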